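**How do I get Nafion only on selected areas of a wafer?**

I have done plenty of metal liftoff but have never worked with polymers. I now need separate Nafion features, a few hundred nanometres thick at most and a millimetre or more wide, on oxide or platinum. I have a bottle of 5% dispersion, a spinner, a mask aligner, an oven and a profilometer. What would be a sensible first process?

**Best answer**

Liftoff can work, but begin with **15–20 µm of resist, around a hundred times the finished film**.

Experience with metal suggests that a micrometre or two is plenty. Here, though, you are depositing mostly solvent. The liquid depth is approximately the final thickness divided by the volume fraction of solids. The mixture below is about 0.3% by volume, so even a 90 nm film corresponds to 30 µm of liquid. The likely result with shallow openings is an unbroken layer that rips or takes your features with it. High walls become exposed while the dispersion is still mobile, letting each well dry in isolation.

Run these steps on a test piece that includes your smallest features.

1. Coat, expose and develop a thick resist such as AZ 4620, and confirm that the wells are 15–20 µm deep.
2. Add five parts isopropanol to one part of your stock, making about 0.83%. Alcohol can attack resist, but this mixture has been usable with thick layers.
3. Dispense it and spin for just 3–10 seconds at 750–1000 rpm.
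4. Promote bonding with a 120 °C convection bake lasting 20 minutes. Expect roughly 60–420 nm of Nafion.
5. Make sure the resist still strips after that bake, and settle on a solvent, soak time and agitation.
6. Measure the thickness of the features themselves, as wells can keep more liquid than a flat surface. Tune the dilution or speed to suit.
7. Scan the edges for rims, and tally absent or linked features. If material crosses the walls, cut the amount of Nafion before experimenting with lower walls.

The evidence is limited to one group's experience with devices of millimetre size and larger. Thinner resist might work, but test it before relying on it. Also recheck if you shrink the features, especially to widths near the resist height.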